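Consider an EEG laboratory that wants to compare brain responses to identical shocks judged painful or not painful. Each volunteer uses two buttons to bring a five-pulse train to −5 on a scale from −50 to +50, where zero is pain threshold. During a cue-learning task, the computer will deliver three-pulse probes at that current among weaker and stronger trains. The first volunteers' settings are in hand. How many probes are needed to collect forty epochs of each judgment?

The volunteers control the calibration shocks, but the probes are imposed. Imposed shocks can hurt enough more to outweigh both the subthreshold target and the shorter train, so non-painful epochs may be only about a quarter of the total. Recalibrating will not remove this bias, and ratings may climb even as volunteers choose higher currents. The size varies by setup and is poorly established, so pilot the full task. If most probes hurt, try two pulses or −10, both unproven, and pilot again. Then divide forty by the rarer judgment's proportion, and allow extra for rejected epochs.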